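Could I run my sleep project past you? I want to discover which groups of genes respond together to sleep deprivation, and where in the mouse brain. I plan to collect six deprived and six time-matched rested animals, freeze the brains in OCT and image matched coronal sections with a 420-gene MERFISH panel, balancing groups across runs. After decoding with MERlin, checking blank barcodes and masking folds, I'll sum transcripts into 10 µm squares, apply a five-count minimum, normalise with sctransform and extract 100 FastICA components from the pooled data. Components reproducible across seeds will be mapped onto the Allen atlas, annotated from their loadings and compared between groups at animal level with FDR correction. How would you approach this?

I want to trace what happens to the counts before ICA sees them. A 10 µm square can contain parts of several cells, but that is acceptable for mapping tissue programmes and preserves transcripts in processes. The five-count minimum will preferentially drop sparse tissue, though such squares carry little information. Do the squares that pass carry enough, though? You want groups of genes, so several members of a group must turn up together. A square holding perhaps a few dozen transcripts across 420 genes is mostly zeros, and much of each gene's variation is its own sampling noise.

FastICA looks for independent, strongly non-Gaussian signals, and a gene that is usually absent but occasionally appears in a clump fits that description well. Many components could therefore describe just one or a few genes. Fos and Arc, for example, might each get their own. Those components could recur across seeds and differ between groups after FDR correction, yet say little about which genes respond together.

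Larger squares should strengthen the shared variation relative to the noise. At 40 µm each collects about sixteen times as many transcripts. It mixes more cells, but ICA is designed to separate mixtures, and that scale still resolves most atlas regions.

I would replace the fixed width with a sweep of 10, 20, 30, 40, 60 and 90 µm, taking 40 µm as the provisional choice. For each component, count genes with loadings at least three standard deviations from the mean. Before comparing groups, settle on a width safely above that at which single-gene components multiply.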